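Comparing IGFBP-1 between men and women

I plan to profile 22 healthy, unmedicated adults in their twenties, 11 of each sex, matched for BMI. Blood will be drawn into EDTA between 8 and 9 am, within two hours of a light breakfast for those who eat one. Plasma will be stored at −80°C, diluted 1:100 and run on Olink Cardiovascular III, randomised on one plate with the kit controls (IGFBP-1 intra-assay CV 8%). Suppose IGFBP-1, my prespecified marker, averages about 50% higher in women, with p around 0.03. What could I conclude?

I start with what a single morning draw assumes. It suits proteins that hold steady for hours, and IGFBP-1 comparisons normally get that stability from fasting. Insulin rapidly suppresses its production in the liver, and it clears quickly, so breakfast could lower it by roughly a quarter to a half by two hours, though much less in the first hour. Your samples would mix fasting and falling values.

Is that enough to matter? If eating halved the level, three more eaters among the men would make women look roughly 20% higher. Producing the whole 50% would take six or seven more, which seems unlikely, but substantial inflation or masking is plausible. The p value allows for chance imbalance, but not for sex differences in breakfast habits.

I also wonder about oral contraceptives, which raise IGFBP-1, but that disappears if unmedicated excludes them. An 8% assay CV on one randomised plate is far too small to explain the gap.

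I would conclude that these women had higher IGFBP-1 under mixed feeding conditions. The direction is probably real, but I couldn't attribute the 50% to sex itself. I would draw everyone after a 10 to 12 hour overnight fast and measure insulin alongside.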